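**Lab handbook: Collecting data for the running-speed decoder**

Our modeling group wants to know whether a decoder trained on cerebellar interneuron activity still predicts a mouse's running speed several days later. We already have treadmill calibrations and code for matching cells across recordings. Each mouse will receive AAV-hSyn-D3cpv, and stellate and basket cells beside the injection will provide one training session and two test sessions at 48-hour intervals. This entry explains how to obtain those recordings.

A decoder tested after the customary three-week wait could fail because its cells are dying, and we would mistake that for a changing neural code. These interneurons may stay usable only until about day 6 after injection, or about day 12 with mannitol.

1. Implant headplates and finish treadmill training before injecting, because training would consume the usable days.
2. Give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before the virus. Without it, the cautious deadline is day 5, which cannot accommodate three sessions.
3. Allow three days of recovery and map on days 3–4, when cells are already bright.
4. Work backward from day 10 to leave a margin. The latest start is deadline − (sessions − 1) × spacing, or day 6, so book days 5, 7 and 9.
5. Pilot each batch with stacks every two to three days from day 3, because these timings are thinly supported. Set the deadline two to three days before any beading, swelling or loss.
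6. Repeat stacks at each session and three days afterward. Flag recordings shortly preceding damage, since they could imitate drift.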